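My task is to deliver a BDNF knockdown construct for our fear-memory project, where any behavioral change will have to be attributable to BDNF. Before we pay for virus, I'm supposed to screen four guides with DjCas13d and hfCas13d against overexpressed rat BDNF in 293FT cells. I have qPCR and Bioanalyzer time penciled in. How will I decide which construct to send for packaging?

I can't let good ribosomal peaks authorize that order. With this much target, DjCas13d leaves them untouched yet disrupts hundreds of genes, so it would probably pass alongside the far gentler hfCas13d. I'll add untargeted mCherry and score its 48-hour loss for each construct against the same enzyme carrying a non-targeting guide. Whether any of this holds with AAV in a brain is unsettled, so I'll budget for sequencing tissue later. I'll package the effective construct that costs the least mCherry, once RNA-seq in the cells backs it up.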